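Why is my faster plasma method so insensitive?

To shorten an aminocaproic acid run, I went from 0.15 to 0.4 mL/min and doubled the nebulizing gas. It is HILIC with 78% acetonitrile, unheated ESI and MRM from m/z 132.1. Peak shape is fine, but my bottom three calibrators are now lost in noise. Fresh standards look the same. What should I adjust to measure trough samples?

This pattern can arise because both changes push an unheated, acetonitrile-rich spray toward [M+ACN+H]⁺. You may have more analyte ions than before, with hardly any left at 132.1.

Scan an on-column injection for 173.1, and track both masses while varying each flow. Try strong drying, though declustering may not rescue 132.1. If 173.1 still dominates, make it your precursor, select a backbone fragment and ratio against your labeled standard's adduct at fixed settings. You might quantify severalfold lower, but the evidence is narrow, so verify with plasma spiked at trough levels.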